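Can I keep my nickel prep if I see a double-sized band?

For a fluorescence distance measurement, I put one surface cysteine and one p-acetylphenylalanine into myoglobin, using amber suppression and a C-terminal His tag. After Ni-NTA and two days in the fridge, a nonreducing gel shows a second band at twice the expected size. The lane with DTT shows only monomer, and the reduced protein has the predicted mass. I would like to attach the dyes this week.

Keep the tag and the nickel column, and reduce the protein before labeling. Switching to tag-free purification is advisable when cysteine is paired with chloroacetamido-, acrylamido- or vinylsulfonamido-phenylalanine, where tagged preparations can oligomerize despite a well-chosen staple site. Your p-acetylphenylalanine carries a simple ketone that does not alkylate cysteine, so that problem is absent. A band that disappears with DTT points to an ordinary disulfide between chains. Treat the stock with DTT, desalt thoroughly into degassed buffer, and add the thiol-reactive dye promptly, before the cysteine oxidizes again.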